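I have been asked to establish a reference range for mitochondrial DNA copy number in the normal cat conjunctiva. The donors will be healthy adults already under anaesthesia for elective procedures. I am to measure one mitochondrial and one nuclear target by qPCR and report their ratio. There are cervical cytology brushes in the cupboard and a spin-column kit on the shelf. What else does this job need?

The nuclear target will run short first, since a cell has only two copies of it and many mitochondrial genomes. A noisy denominator would widen my reference range, so recovering enough host DNA is my priority.

My instinct is that bristles would get the most, but that instinct is unreliable here. From healthy eyes of anaesthetised cats, a small Copan flocked swab gives on average five or six times more host DNA than a cervical brush. Nobody has pinned down why. It might gather more cells, or the brush might lose material in an extraction meant for swabs. I will start with the swab, and because my column kit could change the gap, I will check it first.

1. I will take 8 to 10 healthy cats and toss a coin for each to decide which eye gets the FLOQSwab and which gets the brush.
2. I will use the same number of strokes and the same contact time on both sides, then store the devices dry at −20 °C.
3. I will extract everything with my column kit into one fixed volume and run equal volumes in a qPCR for albumin, a single-copy gene.
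4. I will calculate brush Ct minus swab Ct for each cat. Values can span about seven cycles between cats, so comparing separate groups could bury the effect. With efficient amplification, the fold advantage is 2 raised to the mean difference.

That should expose a gap of around 2.5 cycles, though not a slight one. A cat or two with no difference would not surprise me.

For the reference range itself, I will use one device throughout and report 2 × mitochondrial copies ÷ albumin copies. Clearly lower swab Ct values will settle it for the swab. I will keep the brush if it clearly wins and the eyes tolerate it, and a draw will go to the device that is gentler and easier to handle.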